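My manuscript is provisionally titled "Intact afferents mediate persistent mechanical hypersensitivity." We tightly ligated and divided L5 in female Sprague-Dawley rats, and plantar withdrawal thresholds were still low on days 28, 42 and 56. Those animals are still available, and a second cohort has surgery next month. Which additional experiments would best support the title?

Submitting now would credit intact afferents with signals that regenerated L5 fibers might also carry. The divided nerve can detour around its tie and reach the paw within three to four weeks, so all your time points are open to this.

Prioritize conduction testing in the existing rats. Under terminal anesthesia, inspect the ventral face of the ligature microscopically for new nerve, which is nearly clear at first and later white. Cut the L5 dorsal root centrally and record from 30–50 µm filaments across most of it while stimulating the sciatic nerve and probing your test site. Sciatic responses show reconnection, and skin responses show that L5 supplies that spot.

In the new cohort, inject DiI into the paw immediately after transection and look for labeled L5 ganglion cells at your chosen endpoints. Add first-week testing at a fixed L4 site, before regrowth can arrive.

Unless you exclude the L5 route, change the title and acknowledge both populations. Finding regeneration would not, by itself, show that those fibers drive withdrawal.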